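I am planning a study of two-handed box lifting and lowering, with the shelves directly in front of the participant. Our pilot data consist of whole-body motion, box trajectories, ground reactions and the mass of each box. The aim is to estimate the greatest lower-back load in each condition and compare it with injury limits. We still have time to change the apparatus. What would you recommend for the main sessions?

Fit a six-axis load cell to each handle, because your question depends on peaks. Forces inferred from box mass ignore the period when shelf and hands share the weight. In the first and last quarters of handling, they tend to exaggerate spinal peaks, sometimes by around 25%, and pull them towards pickup or placement. That could put a task on the wrong side of a limit.

Record the handles and force plates together. Use the box markers to express handle forces, moments and application points in laboratory coordinates, then apply them as external loads over the entire cycle. Leave the box's mass out, as the measurements already account for it.

Meanwhile, screen the pilot simulations using the vertical pelvis residual, the force added to keep the model balanced. Its largest magnitude should be less than 5% of the largest net external force. An acceptable RMS alone can conceal trouble at the transfers.

Reports from different groups are mixed, so process some instrumented lifts both ways and compare early and late peaks separately. Finally, match your output to the limit, since resultant force and compression are different quantities.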